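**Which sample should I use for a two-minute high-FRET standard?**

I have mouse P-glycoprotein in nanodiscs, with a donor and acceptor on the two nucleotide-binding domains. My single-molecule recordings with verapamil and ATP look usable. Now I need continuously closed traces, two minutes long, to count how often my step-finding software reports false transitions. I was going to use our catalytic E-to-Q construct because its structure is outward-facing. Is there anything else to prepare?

**Best answer**

Also prepare vanadate-trapped wild type and an untrapped control, or you may score real openings as software errors. A structure tells you which state is common, without timing it. E-to-Q keeps TmrAB shut for tens of minutes, yet bovine MRP1 reopens in around half a minute either way. Vanadate is no guarantee either. It leaves some transporters mostly open, and the evidence for P-glycoprotein is mixed.

Borrowing MRP1 conditions, keep all three samples in 5 mM Mg-ATP and saturating substrate, with 1 mM orthovanadate in the trapped wild type. Incubate until fresh fields show a steady high-FRET fraction. Try 300 ms frames, reducing illumination until the dyes last beyond two minutes, although brief openings may then escape detection.

Measure both closed occupancy and dwell time, reporting never-closing molecules separately. Estimate bleaching from irreversible losses and use 1/τ_closed = 1/τ_observed − k_bleach.

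Pick a trap that clearly outlasts the control. For half its closures to survive two minutes, τ_closed must exceed about 175 seconds. Even then, trim traces at clear openings before testing your software.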